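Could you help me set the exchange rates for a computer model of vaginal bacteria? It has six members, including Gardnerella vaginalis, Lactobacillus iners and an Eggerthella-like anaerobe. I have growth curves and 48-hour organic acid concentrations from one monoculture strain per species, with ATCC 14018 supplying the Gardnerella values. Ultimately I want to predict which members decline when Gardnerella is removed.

Replace the Gardnerella data before fitting anything. ATCC 14018, the type strain, carries a premature stop codon in its pyruvate formate-lyase gene and releases no detectable formate. UPII 315-A releases it, as other Gardnerella do. Because an Eggerthella-like vaginal anaerobe consumes formate and benefits from it, your model could miss exactly the dependency you are seeking.

1. For all six members, list the enzymes behind each exchanged compound and compare genomes to learn what is usual for the species.
2. Search your own strains' genes for early stops, frameshifts and truncations, which homology hits can conceal. Let type status count only among strains with working pathways.
3. Grow UPII 315-A anaerobically in triplicate for about 48 hours. Measure growth and acids, subtracting matched uninoculated medium. Repeat the whole panel, since the defect's effect on other acids is unknown.
4. Confirm formate uptake by your consumer, then fit the rates and simulate removal.

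Vary the formate rate widely in your simulations. Few isolates have been characterized, and concentrations in rich medium cannot be carried over to the host.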